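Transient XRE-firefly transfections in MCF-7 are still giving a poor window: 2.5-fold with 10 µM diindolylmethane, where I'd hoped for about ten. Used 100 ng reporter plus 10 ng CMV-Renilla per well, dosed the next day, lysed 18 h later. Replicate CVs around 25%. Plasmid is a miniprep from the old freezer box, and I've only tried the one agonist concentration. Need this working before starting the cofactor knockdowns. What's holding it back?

The likeliest limit is the diindolylmethane. It's a partial AhR agonist, so 2.5-fold at 18 hours in MCF-7 could come from a perfectly functional assay. I'd work through these in order:

- Use a stronger agonist. Try 10 nM TCDD for 18 to 24 hours, or 100 nM FICZ for 4 to 6 hours because it's rapidly metabolised. Raising DIM much further risks toxicity.
- Replace the miniprep. Old or endotoxin-containing DNA transfects poorly and could explain your CVs. Sequence it, since XRE repeats can be lost, and make an endotoxin-free prep.
- Reduce the background. Light generates AhR ligands from tryptophan, so keep medium dark. Even then, fresh DMEM can activate AhR, and 10% FBS suppresses this unpredictably. If 10 µM CH-223191 markedly lowers the vehicle signal, basal activation is eating your window.
- Cut CMV-Renilla to 1 or 2 ng, or use TK-Renilla, since a strong promoter can compete with your reporter.

One plate should separate these. Compare old and new DNA with vehicle, vehicle plus CH-223191, your strong agonist and DIM at 3, 10 and 30 µM, reading at 6 and 18 hours. Use four replicates, one transfection master mix per prep and matched DMSO at 0.1%, and avoid the edge wells, which will mean a duplicate plate for the second time point. MCF-7 cells clump, so disperse them well before seeding.

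Look at the raw counts too. Firefly barely above untransfected wells points to DNA or delivery, while high vehicle counts suggest background. To see whether your medium is responsible, compare 4-hour exposures in medium, PBS and pure adult human serum, each with its own vehicle. Keep whichever gives the best window throughout, since the fluid also changes agonist responses. PBS loosens cells and won't sustain them overnight. If the strong agonist also fails, measure CYP1A1 mRNA. Good induction puts the fault with the reporter or transfection, whereas poor induction despite low background calls for a fresh vial of cells.

I'd start the knockdowns once you have about eightfold with CVs under 15%, dosing near the EC50 so that saturation doesn't hide cofactor effects. If transients stay noisy, use CYP1A1 and CYP1B1 qPCR, which also tests your cofactors on native chromatin.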